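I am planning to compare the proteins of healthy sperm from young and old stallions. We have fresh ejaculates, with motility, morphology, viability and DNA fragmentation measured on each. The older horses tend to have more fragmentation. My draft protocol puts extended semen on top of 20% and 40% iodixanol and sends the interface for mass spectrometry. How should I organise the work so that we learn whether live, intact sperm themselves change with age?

Change the fraction you submit. Dead and fragmented sperm float on 40% iodixanol too, so your interface would hold them alongside the healthy cells. An apparent age effect could then just reflect the older horses' larger share of damaged sperm. The populations part at about 30% iodixanol (1.163 g/ml), so start the cells there and use 40% only as a cushion.

1. Reserve some of each gel-free ejaculate for baseline measurements.
2. Combine 60% iodixanol stock with isotonic buffer at 2:1 for the 40% solution and 1:2 for the 20% solution.
3. Add an equal volume of warm extender to the semen. Mix that suspension with an equal volume of stock to reach 30%, and count it.
4. Pipette 2 ml of 40% into a 15 ml tube, followed by 2 ml of the semen mixture and 2 ml of 20%.
5. Run the tubes for 20 minutes at 1,000 × g and room temperature.
6. Remove the surface band. Its DNA may score well, but its sperm are mostly malformed.
7. Harvest the 20%/30% interface for proteomics, staying clear of the damaged cells on the cushion.
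8. Measure its quality, wash away the medium and submit equal sperm numbers per horse. Process both age groups together.

Before committing samples, check fragmentation, viability, motility and morphology in all three bands against baseline. Support for these densities is limited to a few horses in one laboratory, so verify in both age groups that damage collects in the lowest band. If the harvested fractions still differ in quality, that remains a possible explanation for protein differences.

Recovery is band volume multiplied by concentration, divided by sperm loaded. Budget for losing about half from ordinary ejaculates and around four fifths from badly fragmented ones, and set up extra tubes for the older horses.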